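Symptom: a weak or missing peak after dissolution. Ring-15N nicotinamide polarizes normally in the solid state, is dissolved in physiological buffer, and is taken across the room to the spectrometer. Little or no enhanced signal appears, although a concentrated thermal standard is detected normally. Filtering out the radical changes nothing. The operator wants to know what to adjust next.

The telling detail is an exposed ring nitrogen crossing low field at neutral pH, where it relaxes in seconds. Being above its pKa is insufficient, because lifetime grows for many more pH units. Switch to pH 13 solvent made from H2O, 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH. Keep the sample at pH 12–13 until detection, and omit protective additives and transfer magnets. Avoid D2O, which cannot fix neutral transfer and reduces T1 and polarization in base. Reports conflict, so verify the gain against your usual buffer.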